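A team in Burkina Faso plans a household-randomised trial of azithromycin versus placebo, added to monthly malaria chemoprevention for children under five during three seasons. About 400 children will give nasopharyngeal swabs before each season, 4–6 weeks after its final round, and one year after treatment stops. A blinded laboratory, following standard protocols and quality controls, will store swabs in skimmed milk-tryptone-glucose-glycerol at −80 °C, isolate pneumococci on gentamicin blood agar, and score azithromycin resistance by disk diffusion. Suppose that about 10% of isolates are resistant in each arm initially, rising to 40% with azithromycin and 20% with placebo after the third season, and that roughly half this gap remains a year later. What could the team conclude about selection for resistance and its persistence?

I start with what an inhibition zone reflects, which is how far from the disk the drug stays concentrated enough to stop growth. Inoculum, agar depth, disk potency and incubation in carbon dioxide all shift it somewhat. Could that manufacture this pattern? Pneumococcal macrolide resistance mostly comes from erm(B) methylation, which usually leaves little or no zone, or mef efflux, which usually shrinks it clearly. Relatively few isolates should sit near the breakpoint, and quality controls limit drift. A blinded laboratory would also make the same errors in both arms, which tends to narrow a gap. If azithromycin selected nothing, I would expect the arms to move together, and I can't see misclassification separating them by 20 points.

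Next I wonder about the rise to 20% with placebo. It could reflect resistant strains spreading from treated households, other antibiotic use or changing lineages. The trial can't separate these, but none undermines the randomised comparison. Spillover would make it understate the full effect.

The remaining gap is less secure. If 400 children per survey yield roughly 120 to 140 isolates per arm, I estimate a 95% margin of about 11 points on a difference, somewhat more with household clustering. A 20-point gap clears that comfortably, while a 10-point gap is borderline.

I would conclude that adding azithromycin selected for macrolide resistance among carried pneumococci, roughly doubling the resistant proportion relative to placebo 4–6 weeks after the third season. The later result suggests that the excess declines but partly persists for at least a year, with the firmness of that claim depending on its actual interval. I would report resistant carriage per child swabbed as well, and would not extrapolate to permanent resistance, a precise decay rate or clinical treatment failure.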